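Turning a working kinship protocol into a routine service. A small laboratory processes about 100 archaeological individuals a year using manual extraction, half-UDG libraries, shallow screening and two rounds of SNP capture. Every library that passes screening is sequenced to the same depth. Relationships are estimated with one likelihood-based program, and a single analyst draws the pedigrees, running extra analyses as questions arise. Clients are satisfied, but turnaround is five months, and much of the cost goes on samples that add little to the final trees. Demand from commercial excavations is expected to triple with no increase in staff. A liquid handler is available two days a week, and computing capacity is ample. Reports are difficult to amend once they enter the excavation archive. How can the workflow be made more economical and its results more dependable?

I would sequence according to what each tree needs and add a fixed review before archiving. First check where last year's samples waited, since queues probably explain much of the five months.

1. Agree the questions with the client, and sample petrous bone or teeth where permitted.
2. Use the robot days for extraction, libraries and capture in barcoded plates with blanks, validating against manual results. Six individuals a week fit comfortably into monthly batches.
3. Predict SNP yield from endogenous content and library complexity. Drop poor libraries unless the burial is crucial, and price shotgun sequencing above roughly 30% endogenous DNA.
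4. Trial one capture round on about 20 previous libraries, keeping two where the gain justifies it.
5. Sequence modestly, estimate kinship, then top up only unsaturated libraries that could resolve an uncertain link.
6. Automate contamination, sex, haplogroup and duplicate checks, plus two kinship methods, such as KIN and READv2, so the analyst concentrates on conflicts.
7. Before assigning generations, plot mismatch rates along the chromosomes for every first-degree pair, adding ancIBD where both exceed about 500,000 SNPs. Genome-wide estimates such as lcMLkin's can occasionally make parent and child look like siblings, even with good coverage. Parent and child share one copy throughout, while siblings switch between zero, one and two.
8. Have a colleague challenge each pedigree against ages, dates and alternative trees. Report links as firm, probable or unresolved.

Before switching, downsample last year's data and replay these rules, counting lost or altered relationships. That gives you defensible stopping thresholds without using more bone.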